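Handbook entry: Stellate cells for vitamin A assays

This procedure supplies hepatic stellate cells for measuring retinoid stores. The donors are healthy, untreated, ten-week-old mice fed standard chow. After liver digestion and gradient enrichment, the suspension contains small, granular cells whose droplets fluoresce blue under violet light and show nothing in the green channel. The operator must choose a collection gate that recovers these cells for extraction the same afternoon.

The usual approach collects granular, autofluorescent events, which can enrich for opaque cells lacking distinct droplets. That flaw concerns hypertrophied, green-fluorescent stellate cells from fatty, fibrotic liver, which need a side-scatter ceiling. These donors are healthy and the droplets are only blue, so the cells are quiescent and the standard sort applies.

1. Exclude debris and doublets, because they contaminate the collection.
2. Excite at 405 nm, because stored retinoids then fluoresce blue.
3. Collect the blue-positive population without an added ceiling, which could needlessly discard good cells.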